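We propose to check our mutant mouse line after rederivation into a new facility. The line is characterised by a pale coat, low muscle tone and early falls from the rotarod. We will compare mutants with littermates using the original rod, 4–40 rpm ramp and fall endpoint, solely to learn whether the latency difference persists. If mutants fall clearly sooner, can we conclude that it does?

I paused over the muscle tone, since a score fed by two traits can assign a group difference to the wrong one. In functional MRI, for example, smaller dips after each response can masquerade as weaker adaptation. Here, controls may gain seconds by clinging and rotating, making the mutants seem uncoordinated. A claim about coordination would therefore need first-rotation times and rotation counts alongside the falls.

You ask only whether the fall-time gap persists, though, and the answer is the same whether it arises during walking or clinging. Ending trials at the first rotation could even remove the gap you want to confirm. Keep the original endpoint. If mutants fall clearly sooner, conclude that their reduced rotarod performance has survived rederivation.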